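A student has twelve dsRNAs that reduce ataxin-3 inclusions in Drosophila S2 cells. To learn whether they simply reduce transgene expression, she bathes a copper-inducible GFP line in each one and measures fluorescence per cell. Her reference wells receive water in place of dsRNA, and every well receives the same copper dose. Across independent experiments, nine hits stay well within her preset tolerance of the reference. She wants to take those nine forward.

**1. When can matching a reference conceal reduced expression?**

This happens when the reference contains a control dsRNA that itself lowers expression, possibly through one off-target match. Such controls need checking against untreated cells and an unrelated dsRNA.

**2. Could that be happening here?**

No. Her reference wells were induced identically and contain no dsRNA, so nothing in them can silence a host gene. Her ratios already measure change from normal expression.

**3. What should she do?**

She should keep the nine without correction and confirm them with non-overlapping dsRNAs, as usual.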